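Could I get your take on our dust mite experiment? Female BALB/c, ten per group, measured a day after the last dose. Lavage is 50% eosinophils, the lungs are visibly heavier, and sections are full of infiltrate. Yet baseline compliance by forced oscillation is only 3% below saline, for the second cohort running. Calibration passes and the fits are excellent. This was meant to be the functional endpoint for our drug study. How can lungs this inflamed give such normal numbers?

Forced oscillation can look nearly normal in these mice even when full-range compliance is down by about a third. It samples a narrow volume range, and deep inflations and PEEP reopen closed regions.

I'd switch to full-range pressure-volume loops from degassed lungs. Partial loops miss most of the deficit, probably because starting volumes differ. Degassing is terminal, so do it last: under deep anaesthesia, ventilate with pure oxygen for five minutes, then occlude for five. Inflate slowly to 40 cmH2O, deflate to -10, and take the deflation slope around 3 to 7 cmH2O.

Pilot saline, dust mite and dust mite plus dexamethasone (1 mg/kg), about eight each at your current timing, to confirm a reversible window and size the drug study.

If separation is poor or you need hyperresponsiveness, use methacholine in separate mice. Nebulise saline, then doubling concentrations from 3 to 50 mg/mL, and compare resistance and elastance curves. Standardise deep inflations and avoid them between nebulisation and measurement, since they reverse closure.

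Lower compliance may reflect fluid in the airspaces, so if the drug targets stiffness itself, bleomycin is a better model.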